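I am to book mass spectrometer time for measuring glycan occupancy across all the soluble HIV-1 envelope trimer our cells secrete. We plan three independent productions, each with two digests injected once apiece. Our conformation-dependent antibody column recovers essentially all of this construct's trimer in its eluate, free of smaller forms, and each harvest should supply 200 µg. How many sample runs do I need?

The count depends on whether an eluate can speak for a harvest. Purification distorts composition when the molecules left behind differ from those collected. Stained bacterial films do this when treated films hold back extra dye, so that the extract hides a real increase.

A conformation-dependent antibody can likewise favour well-glycosylated trimers, raising occupancy by 20 percentage points or more even far from its epitope. That would call for tag capture and size exclusion alongside it, doubling my booking. But the bias needs an appreciable population of trimers to go missing, and this column returns essentially all of them. The eluate must therefore have the harvest's occupancy.

I'll purify as usual and book six sample runs. At each site I'll divide glycosylated signal by glycosylated plus unglycosylated signal, then report the spread across the three productions.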